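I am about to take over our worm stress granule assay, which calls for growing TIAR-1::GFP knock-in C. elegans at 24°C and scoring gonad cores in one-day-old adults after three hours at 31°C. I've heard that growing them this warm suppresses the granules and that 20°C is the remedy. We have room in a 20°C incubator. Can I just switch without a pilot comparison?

Yes, I can. This is exactly the age, tissue and shock for which the effect is established. Animals grown at 24°C rarely make large core granules, despite normal somatic heat-shock reporter induction, whereas about nine in ten grown at 20°C make them. Our knock-in is visible at 20°C, so I give up nothing by moving it. A sibling comparison would be worth the time only if changing were expensive, such as needing a new strain. Starting with the next batch, I'll keep every group at 20°C from hatching.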